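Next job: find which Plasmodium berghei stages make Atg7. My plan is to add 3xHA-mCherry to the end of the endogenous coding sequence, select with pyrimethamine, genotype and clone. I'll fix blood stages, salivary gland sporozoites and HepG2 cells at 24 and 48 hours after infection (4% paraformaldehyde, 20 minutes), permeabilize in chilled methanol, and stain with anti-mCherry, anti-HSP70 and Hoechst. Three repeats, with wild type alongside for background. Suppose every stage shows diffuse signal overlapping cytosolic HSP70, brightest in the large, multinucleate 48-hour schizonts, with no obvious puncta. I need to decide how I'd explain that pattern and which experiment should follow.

I start with what Atg7 does. It is the E1-like enzyme that activates Atg8 and hands it to Atg3, so it has no need to remain on a membrane. Atg8 is the protein I would expect on the apicoplast or in puncta, while its activating enzyme could readily be spread through the cytosol.

Could the signal be free mCherry cleaved from the fusion? Most of the tag would have to be released to conceal a quite different location, and I have no particular reason to expect that. Even then, it would have been translated from the endogenous locus, so the answer about which stages make Atg7 would largely survive. A blood-stage anti-HA and anti-mCherry western blot would check for full-length protein.

Could fixation have erased puncta? Methanol extracts lipids, but the preceding paraformaldehyde crosslinks proteins, and this sequence generally preserves prominent structures. I might miss a small, transient membrane pool, but wholesale redistribution seems unlikely.

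I would be more careful about the brightness at 48 hours. A large schizont has more cytoplasm in the light path, which could explain much of the difference in a widefield image. I would compare background-subtracted mean intensity in matched confocal sections before claiming upregulation. That affects the ranking of stages, while signal above wild type still establishes presence.

I would therefore explain the pattern as a predominantly cytosolic enzyme present in all the stages examined, including growing liver schizonts. The lack of puncta is expected and says little about pathway activity. After the blot, I would test function by conditional deletion, since a conventional knockout may not survive blood-stage selection. Flp/FRT excision in the mosquito would let me follow liver-form size, nuclear division, apicoplast branching and merozoite formation, with Atg8 localisation showing whether its membrane attachment depends on Atg7.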